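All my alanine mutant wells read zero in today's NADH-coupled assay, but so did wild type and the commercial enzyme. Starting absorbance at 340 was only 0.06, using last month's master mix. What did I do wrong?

Most likely the NADH in the old mix has degraded. A typical 0.2 mM should read about 1.2 in a 1 cm cuvette, or roughly 0.6 for 200 µL in a plate, so 0.06 is essentially a blank. Assuming your assay follows NADH consumption, there was nothing left to consume, and today's run says nothing about your mutant.

To check, add fresh NADH to 0.2 mM in a well of old mix. If absorbance jumps and holds, add commercial enzyme and look for a steady fall. If it falls before you add enzyme, something in the mix is consuming NADH, such as ADP or pyruvate in a pyruvate kinase and lactate dehydrogenase system, so replace those stocks. If it never rises, check the wavelength, that you haven't blanked against complete mix, and that the plate transmits at 340 nm.

Either way, make new mix for the rerun, since the coupling enzymes may have faded too. Prepare NADH fresh in 10 mM Tris at about pH 8.5, keep it cold and dark, and add it and the coupling enzymes on the day. Confirm the starting absorbance and run the commercial enzyme before thawing more samples. If that stays flat despite good absorbance, add your reaction's product directly. No drop points to the coupling reagents, while a drop points to your substrate or cofactors.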